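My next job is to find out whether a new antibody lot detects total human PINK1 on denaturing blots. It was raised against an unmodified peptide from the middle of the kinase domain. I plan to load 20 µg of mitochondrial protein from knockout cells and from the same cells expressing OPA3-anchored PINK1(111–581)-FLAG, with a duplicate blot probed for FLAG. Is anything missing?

Most people would ask whether truncation removes the epitope, but the kinase domain lies wholly within this fragment.

What catches my eye is a positive control certified by presence alone, since things can look right and still fail at their final task. Actin cones can run the length of a fly sperm bundle without giving each sperm its membrane. Anchored PINK1, too, can reach mitochondria in quantity and give no detectable ubiquitin or Parkin phosphorylation, probably because it never engages the TOM import complex. Experience varies between labs, so anyone using it as an active kinase should check.

To mislead me, however, that would have to touch my conclusion, and I'm only asking whether an antibody binds denatured protein. An idle kinase supplies the peptide perfectly well. I'll run the blots as planned, looking for a band that matches FLAG and is absent from the knockout.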